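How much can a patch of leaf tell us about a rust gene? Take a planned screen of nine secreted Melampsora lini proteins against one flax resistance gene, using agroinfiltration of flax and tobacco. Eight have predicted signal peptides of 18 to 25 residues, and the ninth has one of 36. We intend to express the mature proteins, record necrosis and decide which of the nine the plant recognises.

Necrosis requires that enough protein, in a recognisable form, meets a receptor inside the cell. A blank patch therefore reports on the construct as well as the gene.

The receptor's location argues for removing the signal peptide, and in flax an effector can indeed respond only when it is removed. Hence the mature form belongs in the screen.

However, that form is defined by an imperfect prediction. In flax and tobacco it can be nearly or wholly inactive although the full-length effector causes strong necrosis. Perhaps the cut takes essential residues, or perhaps the product accumulates poorly. An uncut construct helps either way, so it belongs too.

Next, signal peptides mostly span about 15–30 residues. A prediction of 36 thus calls for intermediate cuts, removing 20, 26 and 32 residues, along with a second predictor's choice.

Finally, only the N-terminus should vary, which means one 35S vector, in-frame start codons and retained stop codons.

It follows that we build both forms of all nine, add the intermediate cuts for the ninth, and count resistance-gene-dependent necrosis from any form as recognition.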